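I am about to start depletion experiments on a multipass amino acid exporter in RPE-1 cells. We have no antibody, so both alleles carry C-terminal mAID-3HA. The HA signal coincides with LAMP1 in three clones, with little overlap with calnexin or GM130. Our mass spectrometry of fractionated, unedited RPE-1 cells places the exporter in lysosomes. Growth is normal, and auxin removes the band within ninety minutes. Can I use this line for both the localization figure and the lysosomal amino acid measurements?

Yes, use it for both. A separate small-epitope knock-in is needed when a degron fusion is the only evidence of where a membrane protein lives. The cassette can leave much of the protein in the endoplasmic reticulum or Golgi without slowing growth. In your case, fractionation has already placed the untagged exporter in lysosomes in the same cell type, and the fusion goes there too. That agreement makes another line unnecessary.

For the figure, show HA with LAMP1 in untreated cells, and stain unedited cells to establish background. Report the share of each cell's background-subtracted HA signal inside the LAMP1 mask for all three clones, and present the fractionation profile beside it.

For the amino acid measurements, isolate lysosomes soon after the band disappears, which limits secondary effects. Collect degron and parental cells, each with and without auxin, so that you can separate depletion from effects of the tag or the compound. Verify protein loss in every experiment. Then confirm any accumulation by rescue with a degron-free copy and by an independent knockdown.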